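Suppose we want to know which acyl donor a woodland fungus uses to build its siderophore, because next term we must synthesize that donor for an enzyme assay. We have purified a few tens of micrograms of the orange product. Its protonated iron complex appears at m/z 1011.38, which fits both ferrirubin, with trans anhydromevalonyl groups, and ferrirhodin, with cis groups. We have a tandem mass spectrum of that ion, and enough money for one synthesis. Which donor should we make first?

Take the iron out and fragment the protonated ligand before you choose. The spectrum you already have is a poor guide, because the two iron complexes break up much alike. The free ligands follow different pathways, which spares you chemical degradation.

Warm the aqueous complex with excess 8-hydroxyquinoline at 60 °C for 30 minutes. Start with a portion, since this recipe was meant for milligrams. Extract five times with chloroform, keep the water layer, and desalt it on C18. Now infuse in positive electrospray mode. You should be 52.91 Da lighter, at m/z 958.47. Isolate that ion, avoiding metal adducts, and fragment it in an ion trap at about 35% normalized collision energy. Then move the energy up and down to see that the pattern holds.

What are you looking for? The trans ligand expels a hydroxyornithine residue from within its ring while keeping all three acyl groups. That loss of 130.074 Da gives a strong peak at 828.399. The spectrum is busy, with acylhydroxyornithine loss at 716.35 and weaker losses involving serine at 759.39 and 629.31. The cis ligand mostly drops its acyl groups one after another, 112.052 Da at a time, leaving a sparse ladder at 846.42, 734.37 and 622.32.

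Be careful with 828. Cis can lose an acyl group plus water, 130.063 Da, to give a small peak at 828.410. If you can, measure the difference from the precursor at a resolving power near 100,000. At unit resolution, you must judge the peak by its strength and its companions.

Make the donor that matches, and describe the geometry as assigned by MS/MS. The rule has few compounds behind it, has no known mechanism, and is untested on molecules of mixed geometry. If your pattern falls between the two, run standards before spending the synthesis budget.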